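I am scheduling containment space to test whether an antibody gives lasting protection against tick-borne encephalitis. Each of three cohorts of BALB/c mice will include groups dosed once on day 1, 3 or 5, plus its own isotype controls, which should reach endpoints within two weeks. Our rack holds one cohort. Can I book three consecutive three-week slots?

Drift between cohorts might trouble a reviewer, but each has its own controls. What catches my eye is that observation stops while a one-off treatment may still be acting. If a replicating agent has merely been slowed, it can recover as the treatment wanes, after everyone has stopped looking. Clearing your rack on day 21 would record any such mice as protected.

In lyssavirus infection, one antibody dose can simply delay illness, even in immunocompetent mice with clear early scans. Virus can return two to three weeks after dosing and kill more than two months after infection. Findings vary among labs, and for your virus this timetable is only a suspicion.

To check it, book about four months for the first cohort, score signs throughout, and test survivors' brains by quantitative RT-PCR. Compare final survival for each dosing day, because earlier is generally better but a weakly supported lyssavirus exception exists. Set the other two bookings once you know how late illness appears.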